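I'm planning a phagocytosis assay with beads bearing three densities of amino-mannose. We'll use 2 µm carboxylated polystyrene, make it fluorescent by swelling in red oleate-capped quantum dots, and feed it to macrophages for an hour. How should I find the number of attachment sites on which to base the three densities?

You need to count one kind of site on a surface made of several materials. Any broad tally will include things that answer the test without doing the job. Ecologists meet this when they sum soil "plant pathogens" as a threat to grass, although a leading contributor probably lives on moss.

Your broad tally would be titration, which registers whatever protons can reach, apparently including the dots' oleate. Mannose can't couple to all of that, so your nominal densities would be too high, and the upper two might both saturate the beads.

Borrowing a figure from plain beads fails too. Although hydrophobic, these dots settle at the surface, where they probably obstruct carboxyls. Expect as little as a third of the original capacity, even if titration goes up.

Instead, assay 5 mg portions of loaded beads with a releasable reporter. Activate with EDC/sulfo-NHS, react overnight with N-APPA at pH 8, and wash. Cleave with 4 mM TCEP for 45 minutes, spin out the beads, and read the supernatant, pooled with two washes, at 343 nm. Confirm that more reporter gives no more signal, then choose your mannose densities below that ceiling.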